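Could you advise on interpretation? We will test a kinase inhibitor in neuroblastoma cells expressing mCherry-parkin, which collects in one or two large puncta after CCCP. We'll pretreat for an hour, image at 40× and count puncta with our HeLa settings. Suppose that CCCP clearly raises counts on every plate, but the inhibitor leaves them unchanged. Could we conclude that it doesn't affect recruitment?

Most people would first ask whether depolarization worked, but your rise with CCCP would answer that. My concern is that you are tallying things that merge. A cluster scores once regardless of its contents, so number and amount part company. In biofilm testing, a bacterial clump and a lone cell each give one colony, so an enzyme that splits clumps can probably hide extra killing.

Your large punctum could likewise lose much of its parkin and still score once, and you would discard a working inhibitor.

Unchanged counts would leave the question open, since detecting full stimulation doesn't prove sensitivity to partial inhibition. Make your main readouts total punctum area per cell and mean punctum intensity over that of the remaining cytoplasm. If both fall, with cell number and mitochondrial clustering unchanged, report reduced recruitment at that time point.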